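Stress granule assays are meant to reveal what helps cells gather RNA and protein into clusters. In prostate cancer cells under androgen receptor blockade, knocking down the receptor slows this gathering during mild stress. At the customary severe stress, the delay vanishes, probably because the receptor's help is no longer needed.

A different assay asks whether a kinase keeps interferon-induced proteins off the vacuoles that house parasites. Its effect can be clear with barely enough interferon and invisible with the routine amount, possibly because the induced proteins swamp the kinase.

Both assays lose sight of a real contribution when they are driven too strongly.

**Exercise**

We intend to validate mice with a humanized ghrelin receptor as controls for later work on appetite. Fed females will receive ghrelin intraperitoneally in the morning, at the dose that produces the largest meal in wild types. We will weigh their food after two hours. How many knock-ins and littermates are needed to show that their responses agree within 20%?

**Solution**

The proposed comparison sits at the top of a response curve, where a large change in sensitivity makes little change in output. Ghrelin takes the place of the stress or interferon, and any weakness in the receptor is the contribution at risk of being missed. Extra mice would only narrow the confidence interval around a misleading agreement.

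Whether this receptor is impaired is unknown. However, humanizing another appetite receptor, MC4R, can leave a deficit that shows with about 40 pmol of α-MSH in the brain and disappears with about 200 pmol.

Settle the doses before the numbers. Step ghrelin down three- to fivefold at a time in wild-type littermates, and choose the smallest dose that reliably increases eating. Plan vehicle, that dose and a fivefold higher one for each genotype. Then use the pilot's variability to size the groups for the genotype-by-dose interaction and for your 20% margin at the low dose.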